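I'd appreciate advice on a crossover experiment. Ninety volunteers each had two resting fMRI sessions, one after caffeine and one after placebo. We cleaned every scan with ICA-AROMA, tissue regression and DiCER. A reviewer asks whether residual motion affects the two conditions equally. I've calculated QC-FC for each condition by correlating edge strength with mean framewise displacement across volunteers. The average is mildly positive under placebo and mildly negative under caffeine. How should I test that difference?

Find out first whether it survives reprocessing. Each scan received its own randomly started ICA, so pairing sessions doesn't cancel that randomness. Nor does it vanish across volunteers, and DiCER magnifies it enough that identical scans can give mean QC-FC of either sign.

Reprocess both conditions about ten times, beginning at ICA-AROMA with new, recorded seeds and otherwise unchanged settings. Check that the components differ. Derive fresh tissue and DiCER regressors in every round, then filter and estimate connectivity, keeping rounds apart.

For each round, obtain both conditions' signed mean and median absolute QC-FC, and the caffeine-minus-placebo differences. Give the reviewer their means and ranges. If a difference straddles zero, its direction depends on the run. Add rounds until its standard deviation divided by the square root of the round count is small relative to the difference of interest.

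Only then bootstrap the round-averaged difference, keeping each volunteer's sessions together. Bootstrapping your present output would overlook the processing variability. Its size isn't established for crossover designs, so recompute your main caffeine effect in every round as well.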